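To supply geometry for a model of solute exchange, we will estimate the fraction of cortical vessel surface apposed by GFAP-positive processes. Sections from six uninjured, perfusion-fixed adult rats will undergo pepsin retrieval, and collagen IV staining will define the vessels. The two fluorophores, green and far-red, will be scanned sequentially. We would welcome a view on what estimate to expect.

Most reviewers would ask about bleed-through, but sequential scanning of such well-separated dyes deals with that. My concern is that your denominator lies underneath your numerator. A reagent that must cross a layer tends to under-report wherever the layer is tightest. Transporter biochemists meet this when they modify a site on the inner face of a cell membrane: so little reagent gets in that its effect looks small until detergent opens the way.

Your collagen antibody may face a comparable obstacle in astrocyte processes. That mechanism is conjecture, but in this preparation GFAP-rich segments do often have weak or absent collagen IV staining. Neither pepsin nor the use of uninjured animals prevents it. You should therefore expect an underestimate, and a model with too large a share of bare wall. The evidence is qualitative, so I cannot offer a correction factor.

Please add an independent vessel label and reconstruct the surface from it alone. I would start with a cold-perfused fluorescent dextran–acrylamide cast. In mice, tomato lectin may mark only about three-fifths of vessel area, and fluorescent gelatin can reduce GFAP-positive area, which could depress your estimate again. As the cast also needs validating in rats, show that it persists through densely wrapped stretches and that GFAP resembles conventionally fixed controls before giving the modellers a value.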